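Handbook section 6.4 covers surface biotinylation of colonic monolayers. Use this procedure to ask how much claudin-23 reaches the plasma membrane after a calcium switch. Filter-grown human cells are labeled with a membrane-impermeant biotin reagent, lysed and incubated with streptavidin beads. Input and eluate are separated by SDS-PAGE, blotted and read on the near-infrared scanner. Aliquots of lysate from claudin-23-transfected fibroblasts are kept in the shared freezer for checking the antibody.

1. Scan the uncut membrane from about 15 to 250 kDa. Native claudin-23 can run near 130 kDa, probably as an SDS-stable oligomer, even when transfected protein runs at 32 kDa.
2. Process non-silencing cells and two independent knockdowns at equal differentiation. Measure the bands that both knockdowns reduce, because the fibroblast aliquot shows only that the antibody recognizes the protein.
3. Validate input and eluate separately, recording masses and heating conditions. Evidence for the high position is limited, and the effect of sample preparation is unknown.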